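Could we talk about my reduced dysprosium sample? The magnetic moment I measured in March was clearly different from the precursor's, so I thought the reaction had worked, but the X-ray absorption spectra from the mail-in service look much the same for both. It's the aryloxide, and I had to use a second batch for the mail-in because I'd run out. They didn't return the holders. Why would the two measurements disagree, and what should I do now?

Both measurements may be right. Dy(II) aryloxides can hold the extra electron in a 5d/6s orbital, changing the moment while shifting the L3 edge only about 1 eV or less. Alternatively, batch two oxidized in transit or never reduced, which edge position alone can't exclude.

- First, compare any remaining batch two with the precursor by UV-visible spectroscopy and magnetometry. Strong new bands and the March moment support reduction. If it fails or none remains, make a fresh batch.
- Request individual scans and foil data, then look for a small shift or beam damage. Compare identically smoothed second derivatives too. In tris-cyclopentadienyl Dy, a minimum 2 to 3 eV below the white line vanishes on reduction. For aryloxides, that loss is only a hint until checked with verified product and a known mixture.
- Recheck March's sample mass and formula weight, since the expected change is modest, from 10.6 to roughly 11.3 Bohr magnetons.

Next time, split one batch across all measurements, ship it cold, and arrange its return for an optical check.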